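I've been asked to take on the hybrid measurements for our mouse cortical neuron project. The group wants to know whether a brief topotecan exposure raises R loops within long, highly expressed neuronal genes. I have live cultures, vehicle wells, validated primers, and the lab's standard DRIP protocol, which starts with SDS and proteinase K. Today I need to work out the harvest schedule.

Topotecan traps topoisomerase I reversibly, so I should let the enzyme finish rejoining DNA before detergent reaches it. Lysing straight away would leave permanent nicks, probably unwinding nearby hybrids mainly in my treated wells and masking an increase.

I'll remove the drug, rinse with PBS, and give all wells 15 minutes in drug-free medium at 37°C before lysis. That figure comes from camptothecin in human cancer lines and may not suit neurons. I'll first run it beside immediate lysis and see whether induction at active genes gets larger.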